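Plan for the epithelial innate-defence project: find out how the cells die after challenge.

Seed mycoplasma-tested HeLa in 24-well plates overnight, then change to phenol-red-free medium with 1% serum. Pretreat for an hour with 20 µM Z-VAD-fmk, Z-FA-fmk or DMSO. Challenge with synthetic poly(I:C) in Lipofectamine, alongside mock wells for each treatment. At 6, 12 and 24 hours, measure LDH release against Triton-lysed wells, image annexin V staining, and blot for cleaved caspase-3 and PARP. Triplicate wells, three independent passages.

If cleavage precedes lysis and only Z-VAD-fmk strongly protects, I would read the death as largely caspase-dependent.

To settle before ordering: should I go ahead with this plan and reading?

The interpretation depends on whether Z-VAD-fmk simply blocks death or also redirects it. Inhibiting caspase-8 during double-stranded RNA signalling can trigger necroptosis, but this requires RIPK3, which HeLa cells generally lack. Such a switch would also weaken protection, so it would not produce the strong rescue on which the reading depends.

Z-VAD-fmk can inhibit cathepsins, which could matter if cationic lipid damages endosomes. Z-FA-fmk shares the reactive group and inhibits those proteases, so its failure to protect would argue against that explanation. Z-VAD-fmk also inhibits NGLY1 and can induce autophagy, but this is a much less plausible source of rescue when caspase-3 and PARP cleavage precede lysis.

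Lipofectamine, DMSO and low serum can each stress cells, and the mock wells for each treatment would reveal toxicity from them. Low serum may sensitize cells to the challenge, but it is shared across treatments and usefully lowers LDH background. Triton at ordinary lysis concentrations preserves LDH activity, and the peptide inhibitors are not expected to inhibit that enzyme at 20 µM. Imaging also provides an independent view of whether wells with little LDH release contain intact cells.

Annexin V can enter ruptured cells, so staining alone cannot establish apoptosis. Likewise, lysis after caspase-3 activation could reflect secondary necrosis or gasdermin E pores. Both routes depend on caspases, however, so the proposed wording covers either. The three time points might miss the order of events, but the conclusion is explicitly conditional on seeing that order.

The risk of a misleading result appears low, so go ahead as planned. Early cleavage together with strong protection by Z-VAD-fmk alone would support, with good confidence, largely caspase-dependent death over 24 hours under these conditions.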